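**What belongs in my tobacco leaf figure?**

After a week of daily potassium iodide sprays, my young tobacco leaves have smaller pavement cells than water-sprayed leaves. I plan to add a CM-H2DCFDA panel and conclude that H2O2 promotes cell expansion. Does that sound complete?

**Best answer**

Staining only for H2O2 is customary, but it assumes iodide leaves superoxide unchanged. Repeated dosing can increase the superoxide signal in mature Arabidopsis petals. Results elsewhere conflict, so check your leaves directly.

Stain matched pieces with dihydroethidium too. Set its gain on sprayed iodide samples, since they may be brighter, confirm that controls are also in range, and keep it fixed. For each dye, subtract background and divide treated intensity by control intensity. If superoxide climbs while peroxide drops, show both panels, because either change could explain the smaller cells.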